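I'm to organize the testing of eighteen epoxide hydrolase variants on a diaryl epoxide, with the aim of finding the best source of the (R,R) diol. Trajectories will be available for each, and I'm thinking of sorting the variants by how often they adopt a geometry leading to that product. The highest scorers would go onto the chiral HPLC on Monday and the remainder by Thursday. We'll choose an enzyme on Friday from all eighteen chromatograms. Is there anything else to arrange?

A hasty verdict from the simulations alone could name the wrong enzyme, or even the wrong enantiomer. Near-attack conformation counts miss the direction about half the time for limonene epoxide hydrolase with cis-stilbene oxide, and running longer doesn't help. Other diaryl systems may or may not share that trouble. The damage comes when a variant is discarded on its count and never measured.

Here, though, all eighteen reach the HPLC before anyone chooses. The score determines only which day a sample runs. If the ordering is completely backward, I'll see our best variant on Thursday, and Friday's decision will be identical.

That means I have no reason to hold up the queue for a separate validation panel, or to spend computer time on DFT transition states. Either would be extra work to anticipate an answer that the instrument will give me this week. I'll just keep the scores and the measured ee values in separate columns.

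I'll sort by the counts, run every sample, and select the enzyme from the chromatograms.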